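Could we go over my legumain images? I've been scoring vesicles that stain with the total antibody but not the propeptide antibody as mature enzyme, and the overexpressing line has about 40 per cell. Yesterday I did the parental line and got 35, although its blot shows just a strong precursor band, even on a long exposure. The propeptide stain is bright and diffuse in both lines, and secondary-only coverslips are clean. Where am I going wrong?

Your scoring is most likely counting precursor-containing vesicles as mature. Finding 35 in a line with no detectable mature band means you can't call the 40 mature either. Folding or a binding partner may hide the propeptide epitope in fixed vesicles, whereas blotting exposes epitopes by denaturation. Also, against a bright, diffuse stain, a vesicle can hold plenty of propeptide without standing out.

Check your existing images. Outline vesicles using only the total channel, then measure propeptide intensity inside each and in a surrounding ring. If the "negative" vesicles are as bright as their surroundings, you have no evidence that they lack propeptide. Darker ones could still hold masked precursor, so try methanol fixation or antigen retrieval.

Clean secondary-only coverslips don't exclude background from the primary, so titrate the propeptide antibody over a further two- to tenfold dilution and take thin confocal sections. Stain knockdown or knockout cells with both antibodies. Diffuse signal that disappears is real precursor, probably in the ER, while any haze or vesicles that remain are nonspecific. Also confirm that your blotting antibody detects mature legumain, at about 36 kDa versus 56 kDa for the precursor, using kidney lysate.

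Then replace the counts with background-corrected ratios of propeptide to total signal per vesicle, ideally within LAMP1-positive compartments, across three cultures. Use the parental line, stained and imaged identically, as your precursor reference. Cells treated overnight with bafilomycin A1 qualify only if their blot shows no mature band. If the ratios separate, confirm by blotting isolated vesicles. If they don't, report the vesicles as legumain-positive with the form unassigned, quantify maturation by blot and use imaging only for location.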